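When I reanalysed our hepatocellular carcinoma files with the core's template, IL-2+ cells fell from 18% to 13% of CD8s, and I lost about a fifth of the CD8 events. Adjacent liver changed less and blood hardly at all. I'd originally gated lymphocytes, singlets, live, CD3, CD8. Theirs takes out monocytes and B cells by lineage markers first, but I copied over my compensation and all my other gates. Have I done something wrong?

Probably not. Check whether the core removes monocytes with CD14. Some liver CD8s carry it, apparently acquired from myeloid cells. They tend to be strong IL-2 producers, enriched in these tumours and scarce in blood, which fits your pattern. If the remainder are unchanged, the missing fifth must have been about 38% IL-2+. Labs differ on how common these cells are, so find out what you lost before trusting either figure.

Make a Boolean gate for events in your original CD8 population but not the new one, then inspect their scatter, lineage markers and IL-2 in an unstimulated sample, if you have one.

- Real CD14+ CD8s are my best bet. They should match other CD8s in scatter, pulse width, CD3 and CD45, and may make IL-2 unstimulated. If so, drop the CD14 exclusion and report total CD8s plus both subsets.
- Myeloid contamination is possible, since macrophages are autofluorescent and bind antibodies nonspecifically. High side scatter together with apparent IL-2 without stimulation would support this, in which case tighten your scatter and CD3 gates and Fc block future samples.
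- T cells stuck to monocytes or B cells can pass singlet gates. Look for bright CD3 and lineage staining with greater pulse width. Exclude them, and add EDTA and filter before future acquisitions.
- Real CD8s may be clipped by spillover into the exclusion channels. They would have lymphocyte scatter and dim lineage signal that persists without the lineage antibody. Check compensation and move the boundary, since the core's gates weren't drawn for your matrix.

If it remains unclear, stain spare tumour with CD14 in its own channel and lineage and IL-2 fluorescence-minus-one controls, ideally confirming single cells by imaging flow cytometry. Then apply one strategy to all three tissues and recheck any tumour versus liver conclusions.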